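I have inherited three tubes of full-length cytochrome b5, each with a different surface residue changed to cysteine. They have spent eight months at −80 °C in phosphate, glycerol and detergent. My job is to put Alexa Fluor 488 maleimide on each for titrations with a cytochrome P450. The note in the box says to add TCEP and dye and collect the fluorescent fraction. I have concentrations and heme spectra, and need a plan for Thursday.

Eight months without reductant bothers me. These cysteines may have joined into dimers, and b5 dimers can withstand TCEP. Given long enough, the dye would settle on lysines, and I could get a convincing titration from the wrong probe.

So my first job is a nonreducing gel of every variant: untreated, TCEP-treated, and given 10 mM DTT for 30 minutes at room temperature. I am looking for loss of the band at twice the monomer mass. Nobody knows why TCEP sometimes fails, so I cannot predict which tubes need DTT. Any lingering dimer means adjusting concentration or time.

Once I have monomer, I will desalt well so that DTT cannot eat the dye, then label straight away with five equivalents for two hours at room temperature and pH 7.4. Cysteine-free b5 alongside should stay almost dark.

After cleanup I want roughly one dye per protein, allowing for heme absorbance. That only counts dyes, so I will also book tryptic peptide mapping by MS/MS, searching cysteine, lysines and the amino terminus.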